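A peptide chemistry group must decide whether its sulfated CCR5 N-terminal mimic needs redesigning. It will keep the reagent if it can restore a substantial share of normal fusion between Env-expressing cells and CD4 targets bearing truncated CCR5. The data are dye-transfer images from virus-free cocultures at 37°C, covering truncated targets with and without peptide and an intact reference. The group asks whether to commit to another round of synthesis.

The decision depends on rescue capacity, so consider what produces a fused cell.

Peptide binds rapidly, and then Env apparently engages truncated CCR5 slowly. In a simple model, the assembled fraction is 1 − exp(−kt), where k is the engagement rate and t counts only time with peptide bound. At 37°C, Env inactivation probably cuts t short, so the existing images could understate capacity severalfold.

Two rules follow. To increase t, arrest fusion by cooling, with peptide present from mixing, starting at 200 μM. Late addition leaves t small however long the cells wait. To keep k high, choose the warmest temperature that still blocks fusion, about 27°C, reserving 18°C for intact CCR5. Hold for two hours, then give two hours at 37°C without washing.

Only targets touching effectors can fuse, so F = fused / (fused + unfused targets in contact). Removing background and normalizing gives percent rescue = 100 × [F(truncated with peptide) − F(truncated alone)] / F(intact).

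The model has narrow support, so check it against direct coculture and late addition. Redesign only if rescue remains inadequate once it plateaus with hold length, at comparable receptor densities.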